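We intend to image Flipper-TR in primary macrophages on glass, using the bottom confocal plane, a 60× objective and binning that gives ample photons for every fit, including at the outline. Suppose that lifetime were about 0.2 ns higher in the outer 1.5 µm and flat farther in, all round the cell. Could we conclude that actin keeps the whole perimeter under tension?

Noisy fits at a dim edge would be the usual worry, but your binning covers that. I am more concerned that you identify a structure by where its signal appears. Unresolved material next to it then counts as part of it. In biofilm chambers, bacteria that have merely settled are scored as attached unless they are flushed out first.

For you, the bystander is probably unattached membrane curling up through the slice. In cell lines on glass, adhered membrane reads about 0.25 ns below free membrane, and a 1–2 µm rim appears regardless of actin activity. I would suspect that in macrophages too, so your conclusion wouldn't follow.

Protrusion-driven tension should extend well beyond the rim, declining roughly linearly over about 10 µm. Record movies, separate advancing from retracting sectors at ±0.2 µm/min, and compare their slopes outside the outer 2 µm. Then profile actin-arrested macrophages of similar shape. If your ring survives unchanged, it isn't evidence of actin-driven tension. Claim only the excess over that baseline.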